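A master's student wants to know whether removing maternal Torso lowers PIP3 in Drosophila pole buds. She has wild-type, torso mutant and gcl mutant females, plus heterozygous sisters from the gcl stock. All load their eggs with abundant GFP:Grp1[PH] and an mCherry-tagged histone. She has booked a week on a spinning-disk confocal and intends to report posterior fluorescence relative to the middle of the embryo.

**1. Will her intended measurement answer her question?**

It could give the wrong answer. Strongly expressed sensor can stay enriched at both poles without Torso, and its territory can even widen. Mutants might therefore score as high as wild type, or higher, despite having less PIP3 in their buds. Binding to other phosphoinositides is one untested explanation. Membrane folds or Torso-independent PIP3 might also contribute.

**2. What should she record and calculate?**

She needs a membrane-to-cytoplasm ratio for each bud over time. She should glue embryos posterior end down and use a 60× oil objective to collect 20 µm stacks from the coverslip, in 1 µm steps, every 30 seconds. She then aligns the movies on cycle 10 metaphase, retaining the previous 300 seconds, and segments buds and nuclei in three dimensions.

Eroding a bud and removing its nucleus gives the cytoplasm. Subtracting the eroded bud from the dilated bud gives the membrane, with radii chosen to cover the visible rim. She keeps membrane pixels brighter than 105% of the mean perinuclear cytoplasm and uses raw intensities to calculate:

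Ratio = mean membrane intensity ÷ mean cytoplasmic intensity.

Averaging the buds gives one value per embryo per frame.

**3. When should she compare genotypes, and how can she check the outcome?**

She should plot every frame but prespecify metaphase for a Mann–Whitney test across embryos. Germ cell-less degrades Torso in wild-type buds, leaving little signal to lose, so a decrease visible at metaphase may be undetectable 150 seconds earlier.

The gcl mutants provide a high-PIP3 control. Her baseline must be true wild type, because gcl heterozygotes have raised ratios. She should vary the 105% cutoff, which can inflate weak ratios, and analyze a PIP2 sensor identically, since a matching change would suggest membrane geometry. The ratios are relative and the supporting evidence is slim, so repeating with weaker expression or another sensor is worthwhile.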